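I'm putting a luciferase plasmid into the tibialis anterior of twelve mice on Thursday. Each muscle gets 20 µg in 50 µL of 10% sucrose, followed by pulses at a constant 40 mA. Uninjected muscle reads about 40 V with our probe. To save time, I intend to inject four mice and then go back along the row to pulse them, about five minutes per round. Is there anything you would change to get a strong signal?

Inject and immediately pulse each mouse before touching the next. Sucrose boosts the field by lowering conductance, but even with 50 µL, expect about 40% of that drop to be gone after a minute, along with perhaps half your signal. Your five-minute round would forfeit the whole field gain.

Arm the stimulator first, with about 80 V available, and have the probe ready to center in the bolus. Log each delay and voltage. A reading of 40 V or less suggests no gain. These timings are thinly documented, so check them against your own readings.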